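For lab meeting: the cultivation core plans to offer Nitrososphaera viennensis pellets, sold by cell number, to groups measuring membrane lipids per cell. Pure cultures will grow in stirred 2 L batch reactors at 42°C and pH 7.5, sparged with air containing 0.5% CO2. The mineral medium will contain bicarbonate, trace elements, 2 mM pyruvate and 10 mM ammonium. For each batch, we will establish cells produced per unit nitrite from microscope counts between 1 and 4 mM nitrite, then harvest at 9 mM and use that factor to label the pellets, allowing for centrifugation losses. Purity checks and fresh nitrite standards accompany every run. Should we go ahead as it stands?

The number on the label will come from nitrite, so I need to be clear about what that measures. It records cumulative ammonia oxidation. It tracks cell number only while the yield stays constant, and cells that keep oxidising ammonia without dividing produce exactly the same signal.

Some other explanations go quickly. Purity checks cover contaminants making or consuming nitrite, and fresh standards cover assay drift. Pyruvate mainly scavenges peroxide for this organism, so I don't expect much heterotrophic growth invisible to the nitrite assay. Bicarbonate and sparged CO2 should supply enough carbon, and centrifugation losses are allowed for. Calibrating every batch deals with differences between runs.

It doesn't deal with a change within a run, though. The factor is established between 1 and 4 mM, and harvest is at 9 mM, so more than half the nitrite is made after the last count. By then the cells have faced accumulating nitrite and other products, trace metals may be less available, and 90% of the ammonium is gone. The remaining millimolar should still support oxidation, and pH 7.5 keeps free nitrous acid low, but neither guarantees that division keeps pace. Energy could increasingly go to maintenance while the nitrite curve still looks healthy. I don't know that the yield falls in these reactors, but nothing in the plan would detect it.

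Would it matter? If division stopped at 4 mM, as a limiting illustration, the label would overstate cell number about 2.25-fold, and customers would report only 44% of the true lipid per cell. Even a halved yield after 4 mM would overstate it by nearly 40%. That bias could recur in every batch and look like good reproducibility.

The risk of systematically mislabelled pellets is too large for me to approve this as it stands. We already have the microscopy, so we should count each batch's resuspended harvest before aliquoting and label from that count, using nitrite only to time the harvest.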